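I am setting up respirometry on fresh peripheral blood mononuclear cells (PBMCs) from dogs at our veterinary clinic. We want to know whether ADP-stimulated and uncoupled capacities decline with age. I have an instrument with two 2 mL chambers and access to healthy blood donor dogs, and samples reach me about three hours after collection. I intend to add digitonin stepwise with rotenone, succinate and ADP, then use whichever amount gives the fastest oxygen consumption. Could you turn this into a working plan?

Use that titration only to find a range, and choose your dose from complete runs. In human PBMCs the response is biphasic, and its peak lies at a dose that depresses uncoupled capacity (E) below ADP-stimulated capacity (P) later in the protocol. The evidence comes from one laboratory's human samples, so check how canine cells behave.

1. Prepare cells from healthy dogs at your usual three-hour delay, since storage increases digitonin sensitivity. Load at least 5 million cells/mL.
2. Select several doses below the titration peak and give each its own chamber. Try 2, 3, 4, 5 and 6 µg/million cells, shifting this human range if necessary.
3. Add digitonin with pyruvate and malate, and wait about 15 minutes.
4. Add ADP, glutamate and succinate to measure P.
5. Titrate FCCP in small steps to measure E. Omit oligomycin or keep it to 50 nM at most, because both excess oligomycin and FCCP overshoot can lower E.
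6. Add rotenone and antimycin A, and subtract the remaining rate from both capacities.
7. Plot P and E against dose. Look for the dose where E/P is nearest 1 and both rates remain high.

The last step matters most. Too little digitonin keeps ADP out of some cells while FCCP still enters, so P is underestimated. Too much lowers E first and then both rates, which is why a good ratio alone is insufficient.

Equality is expected in healthy human PBMCs, but dogs could have a real phosphorylation limit. If P levels off across neighboring doses while E stays higher, accept the gap and do not add detergent to close it.

Recheck each digitonin lot. If healthy dogs do give E close to P, flag study runs with E/P or P/E below 0.8, retest unusual animals at neighboring doses, and report any exclusions.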